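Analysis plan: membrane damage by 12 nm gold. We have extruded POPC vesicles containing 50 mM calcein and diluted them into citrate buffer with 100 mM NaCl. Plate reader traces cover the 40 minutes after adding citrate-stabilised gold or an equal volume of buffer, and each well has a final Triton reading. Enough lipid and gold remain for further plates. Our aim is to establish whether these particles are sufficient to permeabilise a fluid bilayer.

The deciding comparison will be release in NaCl against release in sucrose. Citrate gold can make phosphocholine vesicles leak in saline while leaving them essentially sealed in low salt. Our existing blanks cannot detect this dependence, because a process that needs both gold and salt will not occur in wells lacking gold.

1. We will load a fresh batch with 50 mM calcein in 3 mM citrate and remove free dye by size exclusion into buffered sucrose.
2. We will measure the loading solution's osmolarity and match two external media to it, one with sucrose and one with NaCl. Buffer and pH will be identical.
3. That single batch will supply four sets of time courses, covering each medium with and without gold. The particle-to-lipid ratio will be fixed wherever gold is added.
4. To check whether sucrose protects the membrane, we will also add gold in buffer lacking both osmolytes. A corresponding blank will account for osmotic leakage.
5. After Triton lysis, we will calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank). F is the sample fluorescence, FTriton is its lysed value, and Fblank comes from gold-free vesicles in the same medium. Free calcein with and without gold will test for quenching.
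6. We will assess binding and aggregation in each medium by electron microscopy, light scattering and the plasmon absorption peak, since gold can attach to and bend a membrane that retains its dye.

Release confined to NaCl will be reported as salt-dependent leakage, which remains relevant to physiological conditions. Release in both media will show that added salt is unnecessary. Until then, our conclusions apply only to the saline buffer.

Direct evidence for salt dependence is limited to one particle size and salt concentration, so we will not assume the outcome for 12 nm gold or infer a mechanism from leakage.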